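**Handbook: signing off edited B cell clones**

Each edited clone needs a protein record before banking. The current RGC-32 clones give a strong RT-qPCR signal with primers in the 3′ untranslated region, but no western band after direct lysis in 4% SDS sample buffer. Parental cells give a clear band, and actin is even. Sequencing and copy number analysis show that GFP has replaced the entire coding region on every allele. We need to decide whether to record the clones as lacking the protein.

Record them as negative and keep the standard buffer. Abundant mRNA with a blank lane calls for comparing lysis with and without 300 mM NaCl when cells could be making protein that SDS alone underreports. These clones have no RGC-32 coding sequence, so there is no such protein to recover. Complete the usual sign-off.

1. **File the genotype evidence.** Loss of every coding copy is what establishes absence, and the blot serves as supporting evidence.
2. **Note the primer positions.** The retained untranslated region is transcribed as part of the GFP message, which explains the strong qPCR signal.
3. **Harvest growing clones alongside parental cells.** Count them and wash twice with cold PBS, so that cell numbers match and serum proteins are removed.
4. **Lyse in ordinary 4% SDS sample buffer.** Use about 50 µL per million cells, then sonicate and heat all tubes alike. Shearing the DNA makes the samples easier to load accurately.
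5. **Run equal cell equivalents on one membrane.** The parental band shows that transfer and antibody detection worked, while actin shows that the clone lanes were loaded. Repeat the blot if either control fails.
6. **Save an uncropped, unsaturated image.** Later users need to see the expected position and any background bands, which in these clones cannot be RGC-32.
7. **Bank the clones at early passage.** Enter them as coding-region knockouts with no detectable protein, and include identity and mycoplasma checks so that the stocks can be trusted. Proteasome inhibition and cycloheximide chases are unnecessary because there is no product whose turnover could be measured.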